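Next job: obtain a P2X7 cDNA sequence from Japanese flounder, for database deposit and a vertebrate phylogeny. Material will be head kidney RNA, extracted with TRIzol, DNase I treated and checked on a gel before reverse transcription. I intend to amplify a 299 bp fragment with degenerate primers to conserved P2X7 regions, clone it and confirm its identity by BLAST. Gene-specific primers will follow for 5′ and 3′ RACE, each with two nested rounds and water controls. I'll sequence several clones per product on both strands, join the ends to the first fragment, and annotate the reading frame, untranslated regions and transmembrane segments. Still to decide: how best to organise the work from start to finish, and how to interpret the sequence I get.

What I would actually be reading is whichever molecules the primers amplified. Degenerate primers could also pick up a relative such as P2X4, even if P2X7 were absent. BLAST should distinguish them, and the complete sequence gives a stronger test, because P2X7 has a distinctively long cytoplasmic tail.

Could the assembly match no real transcript? Polymerase errors might affect roughly one base per thousand in a clone, but independent errors rarely coincide, so a consensus of several clones removes most. Joining paralogues would require near-identical overlaps, which is unlikely. Mixing alleles or splice forms is possible, but would hardly alter a vertebrate phylogeny.

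I would keep your order: check the RNA, clone and identify the 299 bp fragment, then run nested RACE with primers placed to leave generous overlaps. After assembling matching overlaps, I would amplify the whole reading frame from the two untranslated regions with a proofreading enzyme as a final confirmation for deposit.

I would expect one open reading frame of roughly 550 to 600 residues, with two transmembrane segments, ten conserved extracellular cysteines and a long C-terminus, followed by a 3′ untranslated region and poly(A) tail. If it groups with teleost P2X7 in a tree that includes other P2X subtypes, I would deposit it as flounder P2X7, without claiming that it establishes receptor function or the exact transcription start.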